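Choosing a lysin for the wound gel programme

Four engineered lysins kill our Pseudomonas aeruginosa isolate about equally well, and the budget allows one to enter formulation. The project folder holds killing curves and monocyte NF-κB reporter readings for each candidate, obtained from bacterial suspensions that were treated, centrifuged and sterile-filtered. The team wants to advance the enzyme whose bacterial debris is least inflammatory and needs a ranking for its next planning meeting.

Rank the candidates on fresh, unfiltered lysates that grow no colonies. A 0.22 µm membrane can take a clearly active sample down to baseline, so the existing readings could favour whichever enzyme leaves the most easily trapped debris. Aggregation of bacterial material by lysin is the suspected cause. Support is limited, so measure the loss separately for each candidate.

1. Establish a dose and time at which each enzyme leaves no colonies from washed bacteria in endotoxin-free buffer. Thorough killing removes the need for a filter. Match the starting bacterial density across candidates.
2. Reserve whole lysate before preparing supernatant, because aggregates may pellet. Record the spin. You can start at 6,000 × g for five minutes, although this is not validated.
3. Filter only one aliquot of each supernatant. Its purpose is to show what the membrane removes.
4. Neutralize leftover lysin in 100 µL of each fraction, plate it and incubate at 37°C overnight or longer. This detects about 10 CFU/mL. Survivors can kill monocytes, so any growth calls for stronger treatment or a smaller inoculum.
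5. Mix each fraction to resuspend debris, then transfer 20 µL into 180 µL holding roughly 50,000 monocytes. Run a dilution series in triplicate for 20 hours, with antibiotics that cover the isolate.
6. Run vehicle, each enzyme alone, known agonists and untreated culture filtrate. The last can stay active even when lysate filtrates lose everything, so it does not validate filtration.
7. Measure viability so that a toxic candidate cannot win by silencing the cells. To look for masking, compare sonicated bacteria with and without enzyme, after the same plating check.
8. Express signals as fold over vehicle. For responses in the linear range, with unfiltered activity well above baseline, calculate fractional loss as (unfiltered − filtered)/(unfiltered − 1). Assess the spin in the same way.
9. If either step removes activity, rank all four on the material from before that step. Flag any candidate testable only as filtrate, since its score may be too low.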